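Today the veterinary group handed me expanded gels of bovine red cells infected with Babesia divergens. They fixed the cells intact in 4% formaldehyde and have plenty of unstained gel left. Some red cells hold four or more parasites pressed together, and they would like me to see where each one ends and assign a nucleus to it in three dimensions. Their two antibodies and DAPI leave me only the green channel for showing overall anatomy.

My reflex would be DyLight 488 NHS ester in protein-free PBS, to avoid competing amines. In expanded Plasmodium-infected cells, though, that recipe emphasises rhoptries and other protein-rich bodies. Diluting the same dye in 3% BSA/PBS brings out the erythrocyte surface, parasite surface and nuclear envelope. Support for this is narrow and the mechanism unknown, so Babesia needs its own validation.

I'll halve a gel, block both halves, and apply primaries. Each then gets 10 µg/mL dye with secondaries and DAPI for 2.5 hours, rocking in darkness at room temperature. Only one staining solution will contain 3% BSA, since its presence alongside the dye is what counts. Then I'll wash, swell the pieces in water and take Airyscan stacks at 0.2–0.3 µm steps.

I'll judge single slices by their edges, whichever half is brighter. If nuclear rims appear, I'll subtract the dye image from DAPI to help part adjacent nuclei, then compare automatically thresholded objects with manual counts and check for eroded interiors. Automatic tracing of whole parasites would need another test.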